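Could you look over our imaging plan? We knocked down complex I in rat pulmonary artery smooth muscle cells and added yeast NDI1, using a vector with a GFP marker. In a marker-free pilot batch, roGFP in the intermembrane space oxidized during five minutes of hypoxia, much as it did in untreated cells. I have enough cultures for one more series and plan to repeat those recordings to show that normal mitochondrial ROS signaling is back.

Spend those cultures on matrix-targeted roGFP. NDI1 faces the matrix and may leak electrons there when hypoxia causes reduced ubiquinone to accumulate. Peroxide diffusing outward could produce your normal-looking signal, so repeating the pilot cannot settle the question.

Use the marker-free construct, since GFP contaminates the measurement. Prepare control and knockdown cells, each with and without NDI1. Control cells carrying NDI1 count as an experimental group, because the enzyme can alter the response even alongside working complex I.

Follow each cell through baseline, hypoxia and recovery. After subtracting background, calculate R = F400/F484 and ΔR = R(hypoxia) − R(baseline), taking the hypoxic value before reoxygenation. Finish with 0.1 mM hydrogen peroxide to check the probe. In parallel dishes, a hypoxic NADH rise that survives 1 µM rotenone supports NDI1 carrying the response.

A reversible positive ΔR found only with NDI1 means that ROS compartmentalization has changed. NDI1 turns a matrix fall into a rise in mouse glomus cells, but that evidence is limited, so let your four groups establish the direction in smooth muscle.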